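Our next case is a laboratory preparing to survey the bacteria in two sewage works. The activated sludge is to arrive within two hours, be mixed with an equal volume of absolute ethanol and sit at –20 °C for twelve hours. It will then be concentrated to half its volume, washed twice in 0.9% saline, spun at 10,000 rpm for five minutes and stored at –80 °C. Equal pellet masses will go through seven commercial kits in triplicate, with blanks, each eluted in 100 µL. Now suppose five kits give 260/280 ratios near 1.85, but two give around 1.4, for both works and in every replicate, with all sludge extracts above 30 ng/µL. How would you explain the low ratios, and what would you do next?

I notice that the low ratios follow the kit across both works and every replicate, which points to extraction chemistry. Sludge is rich in protein and humic substances, both of which lower 260/280, and kits differ considerably in removing them.

If I blamed those kits and proved wrong despite clean blanks, what would I have missed? The ethanol fixation is a candidate, since a blank contains no sludge protein to denature and carry through. But two washes remove most of the ethanol, and five kits get good ratios from the same material. Fixation would have to defeat just two chemistries, badly, when lysis generally denatures proteins anyway. I think that unlikely, and those kits would still be the poorer choices for this workflow.

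Could the measurement mislead me? At 30 ng/µL, A260 is about 0.6, so falling from 1.85 to 1.4 takes roughly 0.1 extra absorbance at 280 nm, well above instrument noise. Elution in unbuffered water can lower the ratio by roughly 0.2 to 0.3, but would struggle to explain the whole gap.

I would therefore attribute the ratios to kit-specific carryover of protein or humic material, or phenol if those kits use it. I would reread the extracts in Tris at pH 8 against a matched blank, inspect the spectra and 260/230 ratios, quantify by fluorescence, and test a dilution series for PCR inhibition. Then I would choose among the five cleaner kits on yield, integrity and community recovery, keeping the fixation as planned.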